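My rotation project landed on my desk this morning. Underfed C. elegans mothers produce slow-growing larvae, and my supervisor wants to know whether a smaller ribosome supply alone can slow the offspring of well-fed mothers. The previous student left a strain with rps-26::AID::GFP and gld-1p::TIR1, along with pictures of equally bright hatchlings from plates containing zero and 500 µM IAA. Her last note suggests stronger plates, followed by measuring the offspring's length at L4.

Stronger plates are probably a dead end. With gld-1p, hatchling RPS-26 can stay normal even if mothers spend their whole lives on 1 mM. Perhaps late oogenesis replenishes it, although weak or mistimed TIR1 expression could also be responsible.

My first job is therefore a cross, replacing gld-1p with sun-1p::TIR1 and making both loci homozygous. Those mothers will grow without auxin until L4, then spend 24 hours on 250 µM IAA at 25°C. Their untreated sisters will supply controls.

The case for this driver is narrow, so I need my own confirmation. I want background-subtracted fluorescence per body area to be 10-15% below controls at hatching, which is similar to what underfeeding causes.

Length at L4 could miss everything, since larvae largely restore their ribosomal protein during L1. Instead I will image fed, auxin-free larvae every 10 minutes and fit log volume against time over hours 2.5-6.

Because sun-1p works in early embryos too, my conclusion can concern hatching with less protein, but not maternal loading specifically.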